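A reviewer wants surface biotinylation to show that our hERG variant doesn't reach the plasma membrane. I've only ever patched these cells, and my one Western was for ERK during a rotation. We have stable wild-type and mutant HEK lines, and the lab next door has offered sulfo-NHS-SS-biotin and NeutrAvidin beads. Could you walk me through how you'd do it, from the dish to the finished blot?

Grow both lines to 80 to 90% confluence in polylysine-coated 60 mm dishes, since HEK cells wash off easily. Include an extra wild-type dish as a no-biotin control.

Working on ice, rinse twice with PBS at pH 8 containing 0.1 mM calcium and 1 mM magnesium. Add 2 mL of biotin reagent, dissolved just beforehand at 0.5 mg/mL in that buffer, for 30 minutes. Quench with three five-minute washes of 100 mM glycine in PBS.

Lyse for 30 minutes in 400 µL of Tris-buffered saline with 1% Triton and protease inhibitors, avoiding reducing agents, which cleave the label. Spin at 16,000 g for 10 minutes, measure protein and save some as input. Rotate 400 µg with 50 µL of bead slurry for two hours at 4 °C, then wash four times. Elute in 40 µL of sample buffer with 100 mM DTT at 37 °C for 30 minutes, as boiling aggregates hERG.

Run eluates beside 20 µg inputs on a 7.5% gel, wet transfer, block in milk and probe overnight for hERG, followed by secondary and ECL. Na/K-ATPase should appear in labeled eluates, and calnexin should not.

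Expect wild-type input bands at 135 and 155 kDa, with mainly 155 at the surface. A trafficking-defective mutant gives mostly 135 and little surface signal. Quantify three independent experiments.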